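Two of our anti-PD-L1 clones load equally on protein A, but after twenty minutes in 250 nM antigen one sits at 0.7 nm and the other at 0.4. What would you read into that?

My first guess is that the lower clone has less active antibody on the tip, since protein A captures Fc whether or not the binding sites work. That assumes both traces have leveled off. Height alone doesn't rank affinity.

1. If the lower clone stays near 0.4 nm in 1 µM antigen, it is saturated and has lower apparent capacity. Check it by SEC and nonreducing SDS-PAGE, and try a fresh prep.
2. If it climbs toward 0.7 nm, it simply binds more weakly. A KD near 200 nM would explain your numbers, and would usually come with obvious dissociation within a minute or two.
3. If both are saturated and the preps are clean, binding geometry is likely. Different epitopes can change the optical response or whether both arms fill. With dimeric PD-L1, one clone may bridge a single dimer while the other binds two.
4. Some antibodies leave protein A faster once they bind antigen, which can lower the plateau even with a steady reference. To check, extend the 1 µM step for up to two hours. If the raw trace falls faster in PD-L1 than in buffer or an unrelated protein, compare the clones on amine-reactive tips.

Look at any dissociation data you already have, then run a threefold series down from 1 µM with a loaded buffer reference. If both fit well and neither sags, compare their KDs and don't worry about the heights.

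If your antigen is an Fc fusion, it will also bind free protein A, so repeat with monomeric His-tagged PD-L1 before interpreting the difference.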